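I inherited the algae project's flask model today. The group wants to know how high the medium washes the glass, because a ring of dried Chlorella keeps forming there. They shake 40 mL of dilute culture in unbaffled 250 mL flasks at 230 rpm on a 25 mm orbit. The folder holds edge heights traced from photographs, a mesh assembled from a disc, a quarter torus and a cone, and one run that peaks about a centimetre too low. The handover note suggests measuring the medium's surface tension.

I doubt surface tension explains a centimetre. On wetting glass, modest changes in it or in contact angle barely move the outline, and a watery film needn't be resolved.

The parts list bothers me more. A quarter torus finishes vertical and the cone leans inward, so this mesh has a crease. My instinct is to dismiss a wall error below a millimetre, but that is static reasoning. The medium flows across that crease on every orbit, and the disturbance could account for most of the missing height.

I'll look first for a shoulder in the simulated tail at the level of the seam. Then I need the widest inner radius R, the corner radius r and the cone's angle α from vertical. I'll extend the arc to 90° + α and attach the cone at height r(1 + sin α), radius R − r(1 − cos α).

I can't be sure of the effect's size at our speed, so I'll rerun with nothing else changed. If the shoulder disappears and the crest comes within about 3 mm, I'll use the model for the ring question.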